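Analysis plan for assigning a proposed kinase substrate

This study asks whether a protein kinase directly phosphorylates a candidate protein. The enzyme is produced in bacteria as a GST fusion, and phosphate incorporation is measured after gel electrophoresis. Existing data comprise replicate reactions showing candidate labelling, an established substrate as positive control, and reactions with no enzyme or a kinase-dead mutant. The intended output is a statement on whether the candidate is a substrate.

The assignment will depend chiefly on whether candidate labelling survives removal of GST. A fusion preparation may reproducibly modify proteins that the untagged kinase does not, with no change on its established substrate. The existing controls cannot reveal this. The positive control demonstrates only activity, the dead mutant abolishes genuine and tag-enabled reactions alike, and bacterial expression excludes only eukaryotic contaminants. Earlier reports using the fusion may carry the same error.

The work will proceed in five stages.

1. One preparation will supply a cleaved sample and a mock-treated sample. Free tag and protease will be removed, and a stained gel will document cleavage and integrity.
2. An enzyme with a small tag, such as His or FLAG, will be added, along with one from another host where feasible.
3. All forms will be assayed together on both substrates, holding molar concentrations, reaction times and exposures constant.
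4. Enzyme titrations will define the linear range. For each form, we will calculate (candidate − background)/(established substrate − background), which distinguishes altered specificity from reduced overall activity.
5. Any other kinase known to target the site will be titrated in parallel, and the candidate will be tested in its native form.

Interpretation is fixed in advance. Similar ratios across forms, together with an inactive mutant, will support direct phosphorylation in vitro, reported with its relative efficiency. Disappearance of the candidate signal alone will be described as activity dependent on the tagged preparation. Disappearance of both will be treated as possible enzyme damage. If only the fusion can be tested, we will attribute the labelling to that preparation and state that tag independence remains untested.

This precaution rests on evidence from one kinase, and neither the cause nor the frequency of the effect is known. It may be omitted if untagged enzyme already shows the activity under comparable conditions. A negative result may change with more sensitive detection or another form of the substrate, and no outcome here will establish a function in cells.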